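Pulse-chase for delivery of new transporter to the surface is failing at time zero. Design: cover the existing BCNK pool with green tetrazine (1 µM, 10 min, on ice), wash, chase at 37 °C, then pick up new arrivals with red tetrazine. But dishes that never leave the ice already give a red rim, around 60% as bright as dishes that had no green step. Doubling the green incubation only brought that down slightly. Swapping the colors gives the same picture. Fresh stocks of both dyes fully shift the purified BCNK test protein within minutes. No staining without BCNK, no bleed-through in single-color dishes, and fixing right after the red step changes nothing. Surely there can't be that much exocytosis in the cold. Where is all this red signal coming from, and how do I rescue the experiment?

The red is most likely old surface transporter that the green step never blocked. On live cells, BCNK labeling can give a burst of a minute or two and then slow to a crawl, leaving most sites free even though purified protein reacts completely. That would explain why doubling the time barely helps, when simple kinetics would take your 60% to about 36%. This doesn't hold in every system, so check it on your transporter.

Leftover free BCNK is the next candidate. Feeding typically uses hundreds of micromolar, so even 1% carryover, or leakage from the cells, can exhaust the first dye. Less likely, both dyes may be reaching a poorly accessible pool, such as transporter at cell contacts or just under the membrane.

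To tell these apart, keep everything on ice and compare one 20 minute green incubation, four fresh 5 minute applications at 1 µM, and one 20 minute incubation at 10 µM, following each with red. If fresh applications beat the single one, the dye is probably being consumed. If red stays substantial throughout, with modest improvement at 10 µM, suspect the slow phase. Also check a confocal stack for where the red sits, and use subconfluent cells and sulfonated, impermeant dyes.

For the rescue, give the cells 30 to 60 minutes in BCNK-free medium at 37 °C with two or three changes, then chill and wash three times. Try green twice at 5 to 10 µM for 10 minutes each, then 50 µM of a nonfluorescent, membrane-impermeant tetrazine if red persists. Test tolerance first, since even a few micromolar dye can harm cells. Wash thoroughly before warming so that leftover blocker cannot cap new arrivals. Aim for time-zero red below 5 to 10% of a mock-blocked dish given identical washes, and subtract that baseline. A large baseline can't simply be subtracted, because old transporter internalizes during the chase.

If the site still won't saturate, you can block at 15 °C, where secretory delivery remains slow, or move BCNK to a more exposed loop, but expect limited gains. I would then change the design: add an extracellular HaloTag or SNAP-tag and verify its block, or start BCNK feeding at time zero so that only newly made transporter can react.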